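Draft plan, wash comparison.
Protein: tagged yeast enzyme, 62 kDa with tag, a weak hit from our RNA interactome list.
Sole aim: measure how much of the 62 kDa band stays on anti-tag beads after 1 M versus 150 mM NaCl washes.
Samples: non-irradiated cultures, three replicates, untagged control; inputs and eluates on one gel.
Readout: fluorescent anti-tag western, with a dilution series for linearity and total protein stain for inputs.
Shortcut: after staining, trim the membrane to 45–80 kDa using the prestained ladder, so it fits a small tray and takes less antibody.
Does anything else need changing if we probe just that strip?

Trimming discards whatever runs above 80 kDa or below 45 kDa, so it matters only if those regions hold something the measurement needs. For a candidate RNA-binding protein, the obvious possibility is a covalent protein–RNA complex migrating above the free protein. These cultures are not irradiated, however, so no UV crosslinked species is expected, and noncovalent complexes will dissociate in SDS sample buffer. Degradation products or heavily modified forms could fall outside the strip, but the quantity sought is explicitly the 62 kDa band.

That band lies 17 kDa above the lower cut and 18 kDa below the upper one. These margins comfortably accommodate ordinary inaccuracies in a prestained ladder or a small mobility change from residual salt, and they leave enough membrane for local background subtraction.

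Antibody heavy chain shed from the beads could appear near 50 kDa if the secondary antibody recognizes it. It would be equally close to the target on an intact membrane, and the untagged control will show whether it, or a cross-reacting yeast protein, contributes signal at 62 kDa. Trimming therefore creates no new ambiguity about the band's identity.

Normalization would suffer if only part of each input lane were available for total protein measurement, but the stain comes before the cut, so whole lanes can be recorded in the usual way. Inputs and eluates share one gel and remain on one strip, giving them the same transfer and antibody incubation. The dilution series establishes the linear range under those conditions, and three replicates show how reproducible the difference between washes is.

The enzyme's weak standing in the interactome list would matter for a claim about RNA binding, but it has no bearing on how much tagged protein remains on the beads. Likewise, any weakening of the antibody–tag interaction at 1 M NaCl is part of what is being measured.

Trim the membrane to 45–80 kDa and probe the strip as drafted, with no other changes.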